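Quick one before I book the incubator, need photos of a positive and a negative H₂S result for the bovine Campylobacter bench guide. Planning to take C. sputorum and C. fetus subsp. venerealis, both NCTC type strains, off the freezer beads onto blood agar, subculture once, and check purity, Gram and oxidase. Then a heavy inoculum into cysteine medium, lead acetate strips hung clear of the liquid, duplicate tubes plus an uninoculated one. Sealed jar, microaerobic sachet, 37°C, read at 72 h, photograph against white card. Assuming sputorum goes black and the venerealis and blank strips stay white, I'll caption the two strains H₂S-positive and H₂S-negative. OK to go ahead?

Lead acetate over cysteine medium is a sensitive test, so our first question is whether the negative strain will really stay negative. C. sputorum produces sulfide readily and should blacken its strip. Classical C. fetus subsp. venerealis is negative by this method, whereas biovar intermedius and subsp. fetus are typically positive. That would make a field isolate a gamble, but the type strain represents the classical form.

Next we have the shared jar. H₂S is volatile, and tubes vented to admit the microaerobic atmosphere could let gas from sputorum reach its neighbours. Its own strips will capture some, though not necessarily all. However, that would darken strips that ought to be white, and the uninoculated tube is there to reveal it. Your captions depend on both the blank and venerealis staying white, and in that outcome stray gas has not misled us. At worst, we would see the problem and have to repeat the run.

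Could venerealis stay white simply because it did poorly? It is fastidious, but a heavy inoculum from a fresh, checked subculture, held microaerobically at 37°C for 72 hours, gives it suitable conditions. We are also illustrating the known reaction of a reference strain, so no identification rests on that strip. Hanging the papers clear of the liquid keeps lead from inhibiting the cultures.

Finally, we should think about the person using the guide. H₂S results in this genus depend on the method, and subsp. fetus can be positive by strip yet negative in triple sugar iron agar. Photographs showing the strips make it clear which test we used, and both of your labels would hold in that agar anyway.

Go ahead and book the incubator as planned. If the strips come out as you describe, I am confident there is little risk in those captions.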